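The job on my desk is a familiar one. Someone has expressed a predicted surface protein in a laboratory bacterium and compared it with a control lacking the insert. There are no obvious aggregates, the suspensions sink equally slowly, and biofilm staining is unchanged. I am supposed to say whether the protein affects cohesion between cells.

I should measure how quickly an undisturbed pellet comes apart before answering. Settling and staining depend on spontaneous attachment, so they can overlook cells that cling only once packed. I'll spin down density-matched cultures in identical tubes, keep each pellet whole beneath its liquid, and roll them together at about 33 rpm. I'll sample the top for OD600 over two hours and run everything independently three times. A slower rise than the control's points to greater cohesion. Support across species is thin, so I'll check that my sampling catches the control's gradual release.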